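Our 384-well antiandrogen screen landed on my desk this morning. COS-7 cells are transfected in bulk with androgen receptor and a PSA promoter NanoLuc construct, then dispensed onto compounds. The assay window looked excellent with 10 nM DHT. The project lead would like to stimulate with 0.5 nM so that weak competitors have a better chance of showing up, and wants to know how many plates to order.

First I need to know whether there will be anything to inhibit. Choosing 0.5 nM makes sense if light output follows receptor occupancy. However, a natural PSA promoter can be strongly active at 10 nM and close to baseline at 1 nM. An estimate from affinity could overstate my window tenfold or more, and a brighter enzyme won't switch the promoter on.

I'll spend one plate on vehicle and 0.1, 0.5, 1, 2, 3, 5, 10, 30 and 100 nM DHT. Half will carry our construct, and half a reporter with two hormone response elements and a TATA box. Reports from different groups conflict, so this also checks whether the steep rise occurs here.

For each, I'll fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), where c is DHT concentration and the slope n is free. I'll pick a dose on the measured rise that separates cleanly from vehicle. If low hormone is essential, I'll probably screen with the tandem reporter and confirm hits on PSA at a dose that induces it.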